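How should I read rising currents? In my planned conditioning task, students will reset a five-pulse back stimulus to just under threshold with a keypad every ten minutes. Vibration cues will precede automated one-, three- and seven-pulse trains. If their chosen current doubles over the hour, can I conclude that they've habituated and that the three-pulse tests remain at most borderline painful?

No. You would be using what people accept while in command to infer what they feel as passive recipients. Controlled, expected stimulation probably hurts less, and intervening pain may sensitize, although the cause is unsettled.

Your keypad measures only the first condition. Higher settings could suggest fading sensitivity while the automated trials actually get worse, so you would label a mostly painful stimulus ambiguous.

Self-set currents overshoot at test by enough to overwhelm a subthreshold target and two fewer pulses. Something like three tests in four can hurt, and ratings can climb while currents rise. Resetting doesn't cure this and may contribute.

Pilot the automated sequence, aiming for half the tests painful across cues. If you exceed that, try two pulses and repilot, as that fix is unproven. Plot current, mean rating and proportion painful by block, and suspect overcorrection if current and ratings rise together.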